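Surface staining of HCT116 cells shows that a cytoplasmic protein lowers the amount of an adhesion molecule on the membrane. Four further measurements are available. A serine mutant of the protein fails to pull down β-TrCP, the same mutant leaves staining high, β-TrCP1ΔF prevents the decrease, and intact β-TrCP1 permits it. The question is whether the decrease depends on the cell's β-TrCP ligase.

Start with two mechanisms that could generate these observations. In one, the motif recruits β-TrCP to do the work. In the other, it also binds a second partner, which does the work instead.

Both predict an inactive mutant. Both predict inhibition by ΔF, which occupies the shared site. Both allow harmless intact receptor, provided it binds only briefly. The observations thus establish just their common premise, that the motif is needed.

Their predictions diverge when β-TrCP is absent and the motif remains exposed. Silencing cannot guarantee that condition, because a little ligase may suffice. It follows that both paralogs should be knocked out.

Knockout may alter baseline staining, so define R as staining with the protein divided by staining without it in the same line. Some activity may bypass the motif, so define D = R(mutant) − R(wild type). Measure D in parental, knockout and receptor-restored cells. The first mechanism predicts that D vanishes and then recovers. The second predicts that it persists, and a partial fall suggests both contribute.

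The few real precedents conflict for unknown reasons, so determine D in your own line before choosing.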